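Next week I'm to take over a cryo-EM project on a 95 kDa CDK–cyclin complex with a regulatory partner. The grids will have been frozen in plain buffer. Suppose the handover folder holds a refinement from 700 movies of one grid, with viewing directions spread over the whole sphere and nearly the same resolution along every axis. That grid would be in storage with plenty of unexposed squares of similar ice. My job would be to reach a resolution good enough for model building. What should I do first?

I should load that same grid and start the long collection.

My usual worry with a small CDK–cyclin complex is extreme preferred orientation. On conventional grids the particles can present so few views that days of imaging produce a smeared map. If the folder held only a gel and some pretty 2D classes, I couldn't exclude that, and I'd insist on refining at least 500 movies in 3D. If that revealed gaps, I'd try 200 µM of the published cryo-peptide alongside a peptide-free control, as one possible remedy with no proven edge over detergent, support films or tilting.

But the refinement in the folder is exactly that check. Directions cover the sphere, and resolution is about equal along every axis, so Fourier space is adequately sampled. It also comes from the very grid I would be using. An additive would have nothing to correct, and refreezing would mean screening all over again. What the map needs now is more particles, so I'll select the remaining squares of similar ice and collect as usual.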